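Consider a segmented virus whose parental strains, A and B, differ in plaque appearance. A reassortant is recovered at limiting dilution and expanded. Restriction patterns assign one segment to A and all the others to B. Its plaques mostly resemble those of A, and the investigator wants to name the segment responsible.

Question 1: What might the patterns have missed?

Answer: Several particles may have founded the stock, leaving a sizeable second version of another segment undetected. New mutations could also be present.

Question 2: How would you look?

Answer: Sequence the whole genome of the tested passage beside both parents. Search the raw reads for paired parental alleles and novel changes.

Question 3: When can the segment be named?

Answer: Name it once plaque appearance follows it in several re-purified, genotyped subclones and in independent reassortants, since subclones share their founder's mutations.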